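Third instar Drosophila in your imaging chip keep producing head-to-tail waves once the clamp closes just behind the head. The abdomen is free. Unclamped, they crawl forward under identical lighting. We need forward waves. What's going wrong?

The clamp is most likely squeezing the thorax. Constriction there induces bouts of backward waves, so waiting alone may not help. Try these in order:

- Move the grip to the middle or rear abdomen, since posterior touch favours forward waves. Loading larvae the other way round may achieve this.
- If the front must stay still for imaging, use the lowest pressure that holds it, ideally without indenting the thorax, and allow five minutes to settle.
- If reversals persist, spread the load with a snug channel or a coverslip on spacers, keeping the posterior spiracles open to air.

To confirm the cause, count waves in each direction for a minute with the same larva held at the front, then the rear. If the clamp can't move, brush the tail to prompt forward waves and analyse those as evoked.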